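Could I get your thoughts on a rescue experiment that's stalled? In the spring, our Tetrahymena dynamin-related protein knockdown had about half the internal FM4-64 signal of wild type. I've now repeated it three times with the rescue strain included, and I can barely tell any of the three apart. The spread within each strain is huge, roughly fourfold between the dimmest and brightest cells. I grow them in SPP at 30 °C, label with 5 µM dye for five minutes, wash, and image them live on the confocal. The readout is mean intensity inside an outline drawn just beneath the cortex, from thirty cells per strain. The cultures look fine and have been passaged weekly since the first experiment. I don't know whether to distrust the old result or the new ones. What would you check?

I suspect the knockdown has drifted, so both results could be right. If it's a partial macronuclear replacement, wild-type copies can return through assortment over months of passage. RNAi lines can also lose their effect.

I'd check these in order:

- Test the knockdown before imaging again. Run RT-qPCR on all three strains, distinguishing endogenous from rescue transcript, plus genomic qPCR for a replacement. If it has reverted, thaw a spring stock, or raise selection stepwise and reclone. The rescue may need rebuilding if its parent had already drifted.

- Timing could explain the spread, because dye keeps trafficking after the wash. Plot intensity against acquisition time, then stagger labelling so every cell is imaged five to ten minutes after washing.

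- Look for large, dye-filled bodies containing smaller vesicles. These apparent multivesicular phagosomes become more common with time under the coverslip, especially in polyethylene oxide, and could obscure an uptake difference. Mount fresh slides often and, blind to strain, keep cells with few or none. Compare rejection rates, since bodies present immediately in only one strain may be a phenotype.

- Food vacuoles and cortical signal can dominate your mean. Reanalyse the spring and recent images blind, excluding both and counting small puncta at a consistent depth. If the spring difference survives, trust it more.

For the next run, use verified strains at about 200,000 cells/ml, fresh dye and any required inducer in all three. Compare means across three days, with wild type labelled on ice as a low-uptake control. If that control separates cleanly but a confirmed knockdown doesn't, it's time to doubt the spring result. Freeze the strains as soon as they're verified.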